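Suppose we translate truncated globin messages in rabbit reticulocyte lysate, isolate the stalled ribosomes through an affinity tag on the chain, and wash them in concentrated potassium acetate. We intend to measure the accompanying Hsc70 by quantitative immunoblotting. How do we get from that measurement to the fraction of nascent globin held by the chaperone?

A chaperone co-purifies with a ribosome whichever part of the particle it holds. For chain length L, the amount per large subunit is therefore T(L) = C(L) + R, where C is bound to the chain and R to the ribosome.

Equating T with C assumes that washing makes R zero. Yet salt-washed human ribosomes bearing luciferase keep about one Hsp70 for every five 60S, whether the chain is short or long, and it crosslinks to eL24, far from the tunnel exit. Rabbit globin complexes might differ, so R has to be measured.

Without a chain, C is zero, so identically washed chain-free particles give an estimate of R. Those particles must resemble the sample. Blot a protein from each subunit against intact 80S, and use free 60S as the control if the 40S has gone.

Next, C should respond to how much globin has emerged, so compare short and long chains. Finally, an excess over R gives no position, so seek direct Hsc70–globin crosslinks.

We will calculate a bound fraction only from a length-dependent excess backed by such links, and treat a constant signal at the control level as most likely ribosomal.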